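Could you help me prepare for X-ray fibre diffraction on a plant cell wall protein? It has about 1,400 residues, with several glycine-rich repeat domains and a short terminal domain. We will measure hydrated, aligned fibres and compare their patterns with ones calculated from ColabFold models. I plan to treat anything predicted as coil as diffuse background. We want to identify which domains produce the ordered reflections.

Before assigning coil to the background, find out whether it had any alignment behind it. For a silkworm fibroin fragment containing the N-terminal and first repeat domains, ColabFold's MMseqs2 search leaves the repeats almost unaligned and they come out as coil. Jackhmmer finds hundreds of times more sequences and gives a consistent fold with pLDDT around 50. It is the best bet for your poorly covered repeats too, but needs checking on this protein. The numerical settings below are workable choices, without being proven best.

1. Split the protein into fragments below 1,000 residues, keeping domains whole and repeats unmasked.

2. Run the default search and count non-gap sequences at each position, since a total can hide empty repeats. Keep MMseqs2 wherever coverage is deep.

3. Search one poorly covered fragment with Jackhmmer against UniRef90, small BFD and MGnify. Merge the hits and filter at 50% minimum query coverage and 20% minimum identity.

4. Count again. If the terminal domain loses its homologues, first try lowering the coverage threshold. Repeats that remain almost uncovered give uninformative predictions.

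5. Predict from both alignments with identical settings, using five models, eight ensemble passes and Amber relaxation. Ensemble passes resample the alignment and are different from recycles.

6. Compare depth and pLDDT per residue, which is the deciding check. A fold that appears as depth rises depends on the alignment. Coil that persists under deep coverage needs another explanation, such as real disorder.

7. If Jackhmmer improves coverage, use it for the remaining poorly covered fragments. Compare topology across models, independent runs and repeat domains. Agreement shows reproducibility, but the fold could still be wrong, because hits may share only composition.

8. Report the search, depth and pLDDT for each domain, noting any dependence on the alignment.

Test recurring folds against your diffraction spacings, and against NMR shifts, NOE contacts and electron microscopy dimensions where available for the same hydrated state. Leave atomic details aside, and keep the repeats among your candidates for the ordered reflections.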